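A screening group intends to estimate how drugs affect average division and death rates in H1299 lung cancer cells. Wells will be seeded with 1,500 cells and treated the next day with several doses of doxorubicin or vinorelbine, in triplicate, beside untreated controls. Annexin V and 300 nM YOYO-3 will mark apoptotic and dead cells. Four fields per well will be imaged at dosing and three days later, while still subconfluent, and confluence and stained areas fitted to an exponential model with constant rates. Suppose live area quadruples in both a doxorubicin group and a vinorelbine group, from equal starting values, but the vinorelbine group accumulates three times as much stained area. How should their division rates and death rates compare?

Consider what a cell does between your two images. It grows, divides, arrests or dies, and if it dies it leaves a stained remnant. Live area records division minus death, while stained area records accumulated death, so two measurements can fix two rates. Fourfold growth in three days gives a net rate of about 0.46 per day in both groups. The death rate is that net rate multiplied by stained area gained over live area gained.

The endpoints do miss timing. A cell in vinorelbine may sit in mitosis for many hours before dying, and doxorubicin damage also takes time to kill. To erase a threefold difference, though, one group would need about three times the live area integrated over time, or to lose about two thirds of its corpses relative to the other. With matching starting and final areas in undisturbed, subconfluent wells, that is unlikely. Timing should shift the averages without reversing their order.

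Cell size matters more. A cell arrested by doxorubicin keeps growing and flattening, so it adds area without dividing. A 50% rise in mean area would inflate the apparent division rate by roughly 0.14 per day. Vinorelbine can also enlarge cells through mitotic slippage, but rounds up those still arrested. Greater enlargement under doxorubicin, the likelier case, would mean its true division rate is even lower than fitted, widening the gap.

The vinorelbine group should therefore have about three times the death rate and also a higher division rate, since it must replace more losses to achieve the same net growth. The fitted division rates differ by twice the doxorubicin death rate. For example, death rates of 0.05 and 0.15 per day imply division rates of 0.51 and 0.61. These are area-based averages, so check cell size in your images before quoting them as per-cell rates.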